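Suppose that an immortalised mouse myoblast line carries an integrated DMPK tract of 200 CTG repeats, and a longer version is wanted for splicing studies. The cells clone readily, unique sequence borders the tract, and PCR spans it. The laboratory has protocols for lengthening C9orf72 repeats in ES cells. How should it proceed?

The available methods were developed on another motif. For reasons that remain unknown, repeats differ in which DNA lesion makes them grow, so a borrowed protocol may be inert. The C9orf72 method uses a nick, which may not expand the FXN or TCF4 triplets. DMPK could be similar, and a nick-only screen might wrongly suggest that it cannot be lengthened.

For FXN in mouse ES cells, one adjacent wild-type Cas9 break can add 100–240 repeats to about 3% of clones, leaving most unchanged. This evidence is slight, and laboratories differ, so the myoblasts need a direct comparison. Deliver nuclease and nickase separately as ribonucleoproteins, targeting about 15 bp from the tract. Size at least 100 clones from each, plus untreated subclones, and confirm gains with long reads before choosing an enzyme.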